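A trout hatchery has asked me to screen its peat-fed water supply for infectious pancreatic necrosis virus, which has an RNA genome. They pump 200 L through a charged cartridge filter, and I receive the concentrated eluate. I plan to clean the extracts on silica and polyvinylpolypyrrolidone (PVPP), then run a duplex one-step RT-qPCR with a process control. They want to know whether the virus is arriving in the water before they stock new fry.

I should add T4 gene 32 protein at 25 ng/µL to the reactions, along with 400 ng/µL non-acetylated bovine serum albumin (BSA). Cartridges collect peat humics too, and some can survive cleanup. BSA by itself might gain barely a cycle, while this single-strand binding protein may gain several, probably by assisting reverse transcription. Findings are few and mixed, so I'll compare BSA alone with both proteins, using target RNA spiked into hatchery extract and pure water. If the extract still lags by more than about two cycles, I can't trust a negative.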